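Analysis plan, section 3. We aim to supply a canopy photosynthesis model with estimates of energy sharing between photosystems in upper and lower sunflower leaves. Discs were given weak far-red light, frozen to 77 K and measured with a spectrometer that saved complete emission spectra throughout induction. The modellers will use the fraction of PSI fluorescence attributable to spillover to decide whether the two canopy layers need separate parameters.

Unequal PSII contamination could masquerade as a difference between layers. PSII's smooth tail persists as the PSI band fades, so detecting beyond roughly 750 nm worsens the problem.

For each layer, we will first plot R = Fv/Fm over 730–780 nm and select its minimum. Using the Fm spectrum, we will fit R = γR690 + (1 − γ)RI, with PSII share γ = (a + bλ)/Fm(λ), for constants a, b and RI. The modellers will receive S = (R/R690 − γ)/(1 − γ) at that minimum. Since γ is model dependent, we will test whether any difference survives varying each layer's γ from 0 to 0.20.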